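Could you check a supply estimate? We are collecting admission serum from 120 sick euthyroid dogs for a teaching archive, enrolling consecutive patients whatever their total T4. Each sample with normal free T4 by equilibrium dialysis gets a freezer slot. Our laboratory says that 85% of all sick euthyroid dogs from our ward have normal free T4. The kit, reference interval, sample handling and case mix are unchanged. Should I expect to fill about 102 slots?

Yes, 120 × 0.85 gives 102. A figure covering all sick dogs misleads when you apply it only to those with low total T4, where low free T4 results are concentrated. You are enrolling regardless of total T4, so your laboratory's figure describes the population you will sample, measured in the same way. Use it as it stands, and leave about ten spare slots for chance variation. Results are mixed between laboratories, so check the local rate before reusing this estimate at another site.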